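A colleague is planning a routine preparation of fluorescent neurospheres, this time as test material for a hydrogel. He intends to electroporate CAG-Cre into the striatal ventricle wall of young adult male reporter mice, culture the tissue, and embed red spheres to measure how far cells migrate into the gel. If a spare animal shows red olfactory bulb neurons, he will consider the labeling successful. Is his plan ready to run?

Those bulb neurons would give false reassurance. Electroporating the adult mouse striatal wall labels cells that make a few such neurons yet no neurospheres, under CAG, GFAP or Nestin promoters. He would have only unlabeled spheres to embed.

Tamoxifen-induced GFAP-CreERT2 supplies labeled ones, and its niche-wide labeling is no drawback for testing a gel. He should give hGFAP-CreERT2;Rosa26-stop-Tomato mice two tamoxifen gavages at the approved dose, culture the wall seven days later in 20 ng/ml EGF, and embed the full-sized red spheres.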